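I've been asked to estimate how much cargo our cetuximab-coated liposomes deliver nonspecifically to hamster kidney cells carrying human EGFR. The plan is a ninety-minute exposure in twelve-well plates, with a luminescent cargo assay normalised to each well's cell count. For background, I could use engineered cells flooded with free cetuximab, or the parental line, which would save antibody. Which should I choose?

The usual objection is that two lines may grow to different densities, but normalising to cell count covers the difference in numbers.

What bothers me more is that the cheaper option takes a standard host to be vacant without anyone having looked. Hosts keep native machinery, and its effects get booked to the experiment. E. coli K-12 seems a clean place to attach foreign sugars to proteins because it makes no O-antigen sugar, yet its remaining O-antigen genes can badly hinder the attachment.

What might my host have kept? Its own EGFR. If the liposomes bind that, the parental reading will include targeted delivery, and I'll make them look leakier than they are. A small addition would hardly affect the corrected engineered signal, but the background is the very number I'm after.

I can't assume that hamster cells are EGFR-negative just because cetuximab ignores the mouse protein. Kidney-derived ones can stain with anti-human EGFR antibody and show blockable delivery near 1% of the engineered level, probably via the hamster receptor. Liposomes may have more nonspecific uptake, so I must measure the share myself.

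I'll use blocked engineered cells. Free cetuximab goes in an hour ahead and stays, starting at 80 µg/mL and titrated to a plateau. Blocked signal minus vehicle is my estimate, which should approach that from irrelevant-antibody liposomes. I'll also run the parent blocked and unblocked before putting any label on its signal.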